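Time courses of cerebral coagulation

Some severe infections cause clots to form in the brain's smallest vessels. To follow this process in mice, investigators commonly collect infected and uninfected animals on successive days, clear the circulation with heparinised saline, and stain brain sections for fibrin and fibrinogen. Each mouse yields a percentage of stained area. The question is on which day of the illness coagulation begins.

Taking the first raised value as onset risks an answer that is days late. A flushed section retains firmly lodged material, whereas the earliest coagula are mobile and short-lived. Onset therefore requires observation with the blood still in place.

For live imaging, omit heparin and inject 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours beforehand. Mark plasma with 2% Evans blue at 4 mL/kg intraperitoneally. Under anaesthesia, thin the skull with pauses and irrigation, then acquire two-photon stacks at four to six sites and time series lasting 15–45 minutes.

Aggregates stand out brightly against dim circulating fibrinogen. Tally moving coagula, stationary occlusions and dark segments without flow separately, comparing each mouse's values with those of uninfected animals imaged alike. Afterwards, perfuse and stain the brains to learn which stages histology retains. A positive first time point calls for earlier sampling.

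Support for this approach is sparse and mostly qualitative, and clot turnover may contribute alongside washout. Imaging reaches only superficial cortex, so deeper regions still need sections.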